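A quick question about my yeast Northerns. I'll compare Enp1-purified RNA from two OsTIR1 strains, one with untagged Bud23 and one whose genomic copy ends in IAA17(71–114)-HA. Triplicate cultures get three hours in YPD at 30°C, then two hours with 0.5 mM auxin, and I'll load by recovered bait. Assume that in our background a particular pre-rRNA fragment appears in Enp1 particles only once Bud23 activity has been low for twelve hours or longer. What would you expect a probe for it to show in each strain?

Auxin lets OsTIR1 recognise the IAA17 tag and send the protein to the proteasome, usually clearing most of it within roughly an hour. Your tagged strain therefore gets at most two hours of induced depletion, while untagged Bud23 is unaffected.

Could the clock have started earlier, though? The tag is there permanently, and OsTIR1 can cause some turnover without auxin. But to produce your fragment, that would have to keep Bud23 activity low throughout the precultures. This is a small tag, modest basal turnover usually leaves enough protein to do the job, and a serious shortage of Bud23 makes yeast grow conspicuously slowly. Unless your tagged strain is already sluggish in plain YPD, I'd count from auxin addition, which leaves you at least ten hours short.

So I'd expect no fragment band above background in either strain, across all three replicates at equal Enp1 loading. The probe should still detect any longer Enp1-bound precursors containing its sequence, and their levels may shift after depletion. A missing fragment is entirely compatible with the degron having worked.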